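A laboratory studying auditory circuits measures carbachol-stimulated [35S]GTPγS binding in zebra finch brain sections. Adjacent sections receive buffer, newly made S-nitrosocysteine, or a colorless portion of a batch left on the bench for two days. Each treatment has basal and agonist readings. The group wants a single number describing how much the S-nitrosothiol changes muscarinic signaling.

Let U, F and A be agonist-minus-basal binding in untreated, fresh-donor and aged-donor sections. Each needs its own basal reading because fresh donor can raise that baseline.

Suppose fresh donor multiplies the response by f and the aged mixture multiplies it by a. Then F = fU and A = aU, so F/A = f/a. The obvious ratio of fresh to aged therefore recovers f only when a equals one.

Losing color does not ensure that. In rat sections, two days of light and air can turn S-nitrosocysteine from a muscarinic enhancer into a nearly complete inhibitor of stimulated binding. As a approaches zero, the ratio grows enormous even if fresh donor does nothing.

Report 100 × F/U and 100 × A/U separately. That inhibition is known only qualitatively, so check finch tissue against pH-matched vehicle at several receptors, including adenosine A1. General loss of responses disqualifies the stock.

To support S-nitrosylation, show that f returns to one with 1 mM dithiothreitol during labeling and that fresh S-nitrosoglutathione acts similarly, unlike nitroprusside or 8-bromo-cGMP. S-thiolation remains possible.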